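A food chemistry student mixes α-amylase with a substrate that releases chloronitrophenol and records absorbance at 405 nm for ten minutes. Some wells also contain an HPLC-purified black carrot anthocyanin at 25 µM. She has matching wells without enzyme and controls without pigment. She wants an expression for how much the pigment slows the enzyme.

The blank-corrected slope equals kv, where k is absorbance per unit product and v is rate. Thus, sample slope/control slope = (k/k0)(v/v0).

Black carrot isolates may raise k, hiding a fall in v. Blanks lack product and cannot reveal this.

Heat is independent of k. Inject enzyme once into substrate at concentration S0 in a calorimeter, and record to completion. Baseline-corrected power is P = cv, and total heat is Qtot = cS0. Eliminating the constant c gives v = S0 × P/Qtot.

Reports differ between laboratories, so check any optical null this way, with and without 25 µM pigment.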